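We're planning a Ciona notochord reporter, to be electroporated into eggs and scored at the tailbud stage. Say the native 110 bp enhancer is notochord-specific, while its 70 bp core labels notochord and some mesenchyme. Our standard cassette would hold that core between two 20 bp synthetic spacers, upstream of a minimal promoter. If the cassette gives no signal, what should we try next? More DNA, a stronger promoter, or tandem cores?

Best answer: All three assume that a part which functions alone still functions with new sequence on either side. That needn't hold. Bare and embedded fragments have different junctions and sit at different distances from their neighbours, and a fragment whose pattern shifts on trimming is already a doubtful stand-in for its parent.

Your cassette is effectively the 110 bp enhancer with both flanks substituted, and the mesenchyme signal is that shift in pattern. In nematodes, flank substitution can eliminate expression even though flank deletion leaves it. No mechanism is established, so treat this as a lead for Ciona. If it applies, boosting the cassette could waste weeks while hiding the importance of the native ends.

I would test those ends next, because the core's sufficiency never showed that they were expendable. Electroporate the native enhancer, bare core and cassette in parallel, with a second-colour marker, across several batches of eggs. Add versions of the native enhancer with just one end deleted or replaced, for each side, and a cassette with unrelated spacers. Score notochord and mesenchyme separately.

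If only your original spacers silence it, suspect their sequence. If unrelated spacers do too, and either end alone is enough, an accidental repressor site becomes unlikely, and you should build the reporter on the native 110 bp.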